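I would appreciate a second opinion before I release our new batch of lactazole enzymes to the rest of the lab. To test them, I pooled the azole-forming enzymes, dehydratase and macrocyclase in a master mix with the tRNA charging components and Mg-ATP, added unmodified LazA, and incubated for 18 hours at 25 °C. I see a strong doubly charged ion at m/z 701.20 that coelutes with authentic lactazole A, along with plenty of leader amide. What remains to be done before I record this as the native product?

Compare the MS/MS spectrum with that of your standard, and if they agree, record it as lactazole A.

The circumstance that would make me expect something else is a staged reaction. Once azoles have been installed separately, holding back the macrocyclase until dehydration is complete lets all five free serines react, leaving the product 18 Da low. Supplying it together with the dehydratase at that stage leaves one native dehydration undone and the product 18 Da high. Your master mix exposed unmodified LazA to the whole pathway from the first minute, so neither case applies. Native product is what that setup should give, and your mass and retention time agree with it.

Finish the ordinary batch record from the file you already have. Save the 701.20 trace with its neighbors at 692.20 and 710.21, each about 0.1 m/z wide. The neighbors should be negligible. Add the leader amide trace and a ±100 m/z window around the 4+ precursor to document any unfinished peptide. Then release the enzymes with the protocol as written.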